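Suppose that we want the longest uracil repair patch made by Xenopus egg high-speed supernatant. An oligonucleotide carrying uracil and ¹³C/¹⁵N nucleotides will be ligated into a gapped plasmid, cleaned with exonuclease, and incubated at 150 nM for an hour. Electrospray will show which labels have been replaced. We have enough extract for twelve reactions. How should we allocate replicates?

Dilution by endogenous dNTPs is no concern, because the label starts in the DNA and we measure its loss.

Notice instead that every replicate inherits its shape from one assembly step. Enzymes can respond to a substrate's physical state as well as its chemistry, and repetition cannot expose a bias that all samples share.

Here ligation leaves relaxed circles, on which this extract almost never replaces more than 2 nt. Twelve concordant reactions would make that look like the enzymes' limit. Yet on negatively supercoiled circles about two-thirds of patches are longer, probably because proteins assemble differently before incision.

Divide the preparation before allocating anything. Treat half with gyrase and ATP for about three hours at 37°C, mock-treat the remainder, and phenol-extract and precipitate both. Verify supercoiling on a chloroquine gel. Repeat with a second, less GC-rich downstream sequence, which can also lengthen patches. Then spend the twelve reactions on triplicates of both topologies in both sequences, reporting complete label loss as a minimum length.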